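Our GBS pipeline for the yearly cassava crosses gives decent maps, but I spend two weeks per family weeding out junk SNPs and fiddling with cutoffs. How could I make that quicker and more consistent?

Put the filtering into one script with fixed defaults, and let inheritance do most of the weeding. Tune it on two or three families you've already cleaned, then freeze the settings, software versions and reference.

1. Check samples first. Use relatedness and parental mismatches to remove selfs, pollen contaminants and swaps, and drop plants with over 30 to 40% missing data. A few wrong seedlings make thousands of good SNPs look bad.
2. Set genotypes below about 8 reads or GQ 20 to missing (GQ scales vary by caller), then keep biallelic SNPs called in 80% of progeny. Drop sites above roughly twice the median depth, which are often paralogs.
3. Keep sites where about 40 to 60% of progeny are heterozygous, widening this for small families. Those under 20% are mostly monomorphic sites with false heterozygotes, which can survive even strict GQ cutoffs.
4. Require confident parental calls, under 5% Mendelian errors and plausible segregation. Remove isolated distorted markers (p below 0.001), but keep distorted blocks, even outside that window, as they may be biological.
5. Keep one SNP per tag, build a draft map, and automatically remove markers causing excess close double crossovers.
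6. Produce a standard report of losses at each step, map lengths and genetic versus physical position, and inspect only the odd chromosomes.

If depth is too low for those cutoffs, give genotype likelihoods to Lep-MAP3 instead. Either way, sequence each parent three or four times over, and keep a running blacklist of sites that fail across families. Once set up, expect a day or two per family.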